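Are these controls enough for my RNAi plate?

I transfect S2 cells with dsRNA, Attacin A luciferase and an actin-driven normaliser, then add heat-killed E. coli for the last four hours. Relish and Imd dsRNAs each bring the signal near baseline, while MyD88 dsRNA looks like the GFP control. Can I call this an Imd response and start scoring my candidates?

Yes. Relish dependence is ambiguous when Spätzle drives a Drosomycin reporter in S2 cells, because that Toll response can need Relish alongside Dorsal. Reports on this vary, so check it with Relish, MyD88 and Imd knockdowns if you ever adopt that assay. You are inducing Attacin A with E. coli, where Relish has its ordinary Imd role, and your adaptor controls agree. Keep Relish as a blocking control. Score each candidate's reporter-to-normaliser ratio as a percentage of the stimulated GFP ratio, with unstimulated wells marking complete loss.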